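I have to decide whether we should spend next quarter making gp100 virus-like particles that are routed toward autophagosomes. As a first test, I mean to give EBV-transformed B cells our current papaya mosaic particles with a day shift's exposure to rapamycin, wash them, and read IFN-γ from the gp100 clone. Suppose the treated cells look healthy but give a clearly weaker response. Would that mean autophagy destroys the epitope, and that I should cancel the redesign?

A quick cancellation would blame processing for a loss that also occurs when no processing is needed. These B cells elicit less IFN-γ after rapamycin even with minimal peptide and extensive washing. That is probably general suppression of the readout, and normal early viability, uptake and surface MHC-I don't exclude it. I should expect a weaker response, and I can't judge the redesign from it.

What I need most is to know whether particles behave differently from peptide.

First, I'll try drug against vehicle with a subsaturating peptide dose and our ordinary wash. Steady IFN-γ would make general suppression unlikely here.

Second, I'll find particle and peptide doses that give similar responses on the rising part of their curves. I'll run that pair at every rapamycin dose in every line I use, measuring particle uptake alongside. This lets me see the suppression without getting rid of it.

Third, I'll divide each treated response by its own vehicle response and compare the fractions directly. Equal fractions would give me no evidence that the epitope is being destroyed. If particles retain less than peptide, and uptake doesn't explain it, processing may be impaired. If they retain more, again beyond uptake, processing may have improved even though the raw signal dropped. In that case cancelling would have been the opposite of what the data suggested.

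Fourth, to find where the suppression lies, I'll put our usual number of washed, antigen-free cells, treated with drug or vehicle, into wells of untreated, peptide-loaded cells and T cells. A drop would point to carryover or some other transferable factor. No drop would favour poorer stimulators, without excluding drug transfer on direct contact.

I'll keep the redesign open and bring the particle-to-peptide comparison to the planning meeting.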